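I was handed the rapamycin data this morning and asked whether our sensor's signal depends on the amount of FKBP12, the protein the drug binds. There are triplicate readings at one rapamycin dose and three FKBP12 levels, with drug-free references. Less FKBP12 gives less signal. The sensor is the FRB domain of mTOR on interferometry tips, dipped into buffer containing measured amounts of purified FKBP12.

Ordinarily I would read less signal as target dependence, which can fail if the target was lowered by overproducing an enzyme that also upsets the cell. But this FKBP12 was pipetted into buffer. With no enzyme or metabolism involved, the ordinary reading stands.

I'll subtract the references, plot equilibrium response against FKBP12 concentration, and report the dependence with its uncertainty. Labs have had mixed results with target-abundance tests generally, so I'll confirm the trend on fresh tips and limit my claim to this assay.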